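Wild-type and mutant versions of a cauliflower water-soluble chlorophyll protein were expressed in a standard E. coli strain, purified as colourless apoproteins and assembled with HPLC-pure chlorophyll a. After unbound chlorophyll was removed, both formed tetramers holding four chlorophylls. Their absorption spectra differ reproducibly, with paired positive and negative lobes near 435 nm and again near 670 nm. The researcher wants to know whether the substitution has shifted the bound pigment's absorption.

Start from the Beer–Lambert law, under which each spectrum sums the contributions of all absorbers. After scaling to equal chlorophyll, mutant minus wild type becomes

D(λ) = ΔB(λ) + Δn × K(λ),

where ΔB is the change in bound chlorophyll absorption, K is a carotenoid spectrum, and Δn is the difference in accompanying carotenoid.

For photosystems extracted from membranes, Δn can remain appreciable after two sucrose gradients and imitate a mutation effect at 350–520 nm. Such samples need a further gentle gradient, with differences compared before and after.

These proteins, though, came from a host that makes no carotenoids and received only pure chlorophyll a. Hence Δn = 0 and D = ΔB, so ordinary subtraction is sufficient.

Correct each baseline, divide each spectrum by its 550–750 nm area, and subtract. The equal chlorophyll counts require no further adjustment. A band displaced by a small amount δ gives B(λ − δ) − B(λ) ≈ −δ × dB/dλ, which has two opposite lobes. The blue and red pairs can therefore both be read as shifts in the bound chlorophyll's absorption.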